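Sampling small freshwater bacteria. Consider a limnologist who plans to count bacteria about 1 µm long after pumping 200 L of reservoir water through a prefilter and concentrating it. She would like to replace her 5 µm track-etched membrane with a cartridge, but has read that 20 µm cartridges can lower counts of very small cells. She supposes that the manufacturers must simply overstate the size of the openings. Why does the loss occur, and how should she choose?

The customary approach is to pick a rating far above the cell diameter, but even a twentyfold margin fails to secure the yield. Cultured Synechococcus suffers losses of a third to a half with 20 µm cartridges, whether spun-bonded or pleated. Yet it is recovered almost entirely after a 5 µm track-etched membrane. Grade does matter: in the same pleated design, 35 µm polypropylene brings recovery back to about 90%.

None of this requires a mislabelled product. The favoured interpretation is that a thick bed of fibres catches cells along their route, while a membrane's separate holes offer clear passage. Damage or loss during collection remains a more remote possibility.

Dilute reservoir bacteria need not respond as a culture does, nor every 35 µm product alike. The limnologist should begin with 35 µm pleated polypropylene and process the full 200 L at her intended flow, two or three times, with her membrane as the reference. Flow cytometry of the input and final concentrate gives the fraction recovered. If the cartridge falls clearly short, she should see whether a coarser grade or another product helps, and begin the survey with a cartridge only once it keeps pace with the membrane.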